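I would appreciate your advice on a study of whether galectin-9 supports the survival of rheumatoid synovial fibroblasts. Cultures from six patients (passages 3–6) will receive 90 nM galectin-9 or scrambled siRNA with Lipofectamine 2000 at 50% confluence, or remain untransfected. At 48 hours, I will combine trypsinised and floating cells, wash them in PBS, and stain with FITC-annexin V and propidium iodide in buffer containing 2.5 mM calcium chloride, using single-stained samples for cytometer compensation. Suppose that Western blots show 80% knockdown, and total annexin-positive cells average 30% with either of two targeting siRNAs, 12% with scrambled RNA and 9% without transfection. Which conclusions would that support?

Trypsin and cationic lipid can both disturb membranes enough to permit annexin binding without apoptosis. Here, however, harvesting and spontaneous death together account for 9%, and transfection adds about three points. Knockdown adds another 18, six times the transfection effect, despite identical handling. An artefact would require substantial fragility specific to both targeting siRNAs, which is less likely than increased death. Pooling floating cells also prevents selective loss of the dying population.

Calcium could run short if EDTA or phosphate carried into the stain. As a rough estimate, trypsin solution contains 0.5 to 1 mM EDTA, and a wash dilutes it at least twentyfold, leaving 0.05 mM or less against 2.5 mM calcium. Residual PBS on a drained pellet should likewise matter little, and any shortage would weaken staining in every group.

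A 90 nM dose is high enough to compete for the silencing machinery and suppress unintended transcripts. The scrambled control carries the same load at little cost, however, and two different sequences are unlikely to produce the same excess through unrelated targets. The 80% protein loss shows that turnover is fast enough for the 48-hour window, while apoptosis takes only hours once triggered.

Provided the pattern holds across patients, the results support the conclusion that endogenous galectin-9 promotes survival of cultured rheumatoid synovial fibroblasts, with depletion raising annexin-positive cells 2.5-fold. Apoptosis is the likely route, although total annexin positivity includes necrotic cells, so that label needs a rise in the annexin-positive, propidium-negative fraction or caspase activation. The mechanism and relevance within the joint remain untested.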